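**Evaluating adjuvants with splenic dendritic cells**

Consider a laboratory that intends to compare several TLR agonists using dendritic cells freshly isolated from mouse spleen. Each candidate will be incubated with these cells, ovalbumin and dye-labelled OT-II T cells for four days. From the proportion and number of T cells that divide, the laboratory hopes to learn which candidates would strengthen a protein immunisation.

Reserve the final selection for immunised mice, and reject no candidate solely for poor division in culture. With GM-CSF bone marrow dendritic cells, CpG1826 and CL097 suppress OT-II proliferation, yet CpG is an effective adjuvant in vivo. Whether splenic cells or other agonists behave likewise has to be checked.

Test each candidate in solvent, in 40 μM L-NMMA to reduce nitric oxide (NO), in 10 μM indomethacin to reduce prostaglandin E2, and in both. Give every arm an antigen-only reference, as inhibitors can raise it too. In marrow-derived cultures the pair gives the best day-four recovery, though it is unsettled whether stronger NO inhibition would suffice.

A new system therefore warrants a fifth arm, with an inducible NO synthase inhibitor titrated to background nitrite while sparing prostaglandin E2 and antigen-only proliferation. Use this alone if it restores most division and L-NMMA leaves residual nitrite. Retain the pair if only the pair rescues well, and dispense with inhibitors if nothing is suppressed. Report the arms side by side, then select on T cell expansion in animals given no inhibitors.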